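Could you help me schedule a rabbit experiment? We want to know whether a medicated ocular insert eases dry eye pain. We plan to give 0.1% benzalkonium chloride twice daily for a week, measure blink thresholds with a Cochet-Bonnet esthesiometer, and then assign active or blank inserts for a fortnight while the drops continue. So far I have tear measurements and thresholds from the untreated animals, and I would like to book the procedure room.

Your baseline falls just one week into benzalkonium chloride exposure, when the cornea may be injured and numb. Guinea pigs on 0.2% plus scopolamine barely respond around day 10, yet become hypersensitive by day 21 without any dosing change. A similar reversal in rabbits would fall inside your treatment window. The guinea pig evidence comes from one laboratory, and your species and regimen differ, so establish your own timing first.

1. Agree on veterinary monitoring and humane endpoints for ulcers.
2. Run a pilot with saline controls for at least three weeks, dosing throughout.
3. Pair slit-lamp examinations with thresholds, for example twice weekly. Start at 60 mm and shorten by 5 mm until two of three touches produce a blink. Longer lengths mean greater sensitivity.
4. Do not treat early numbness as failure. Schedule the main baseline for when edema and ulcers have largely cleared, dryness remains and sensitivity exceeds control values.
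5. Keep the drops going during insert treatment, and confirm that rabbits with blank inserts stay hypersensitive.

Credit the insert only if thresholds approach normal without corneal deterioration.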